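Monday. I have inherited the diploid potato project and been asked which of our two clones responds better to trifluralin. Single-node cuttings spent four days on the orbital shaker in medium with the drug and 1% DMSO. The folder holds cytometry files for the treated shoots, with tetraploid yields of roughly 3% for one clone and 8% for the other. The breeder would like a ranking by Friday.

Ranking those percentages assumes that both clones would give zero without trifluralin. Do I know that? Diploid stock and axillary growth don't guarantee it, because days of shaking with solvent can produce polyploids unaided. Little is known about the rate, and it may vary with genotype, so I can't subtract a standard figure. Either yield might be entirely background.

Each clone therefore needs its own DMSO-only flasks, run beside fresh drug flasks with the same shaker time and subcultures. I'll start equal numbers, enough to leave about 60 survivors per group. By the 3/n rule, 60 clean controls would put the 95% upper limit at about 5%. I'll also check the mother cultures for mixoploidy.

One shoot from every survivor goes to cytometry, controls included. For each clone I'll calculate treated minus control tetraploid yield, per cutting started and per survivor, with confidence intervals and Fisher's exact test. Those differences are what I should compare.

On Friday I can say that both clones gave tetraploids, but their responses to trifluralin remain unmeasured.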